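The genetic driver Atoh1-CreERT2 is meant to pick out Merkel cells, the touch sensors of mouse skin. In the mouth, most of what it marks can be other cells that also respond to pressure. Recording more of them only strengthens a mistaken attribution.

Fluorescent group B Streptococcus sugars are meant to pick out B cells with matching antibodies. They catch additional B cells, probably by binding Siglec receptors, and the excess survives ordinary controls. By different routes, both methods give repeatable measurements of the wrong population.

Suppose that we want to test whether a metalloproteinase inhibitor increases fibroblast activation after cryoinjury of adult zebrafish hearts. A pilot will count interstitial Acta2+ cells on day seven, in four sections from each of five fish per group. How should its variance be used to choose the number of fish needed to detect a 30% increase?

The calculation inherits an assumption that one label means one cell type in a new setting. Where other cells share the label, replication narrows the error bars and leaves the bias. Acta2 has travelled from mammal to fish much as the driver travelled from skin to mouth, so a well-powered increase might be falsely credited to fibroblasts.

After resection, Acta2 counts are known to fail as a measure of activation. Zebrafish fibroblasts induce postnb and fn1a/b without detectable acta2 induction, and the additional Acta2+ cells under broad metalloproteinase inhibition lack a col1a2 fibroblast reporter. Even "myofibroblast-like" is unwarranted.

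Cryoinjury may differ, so let the pilot test it. Include a col1a2 or tcf21 reporter and endothelial fli1a, omit vessel-associated cells, and score about 650 cells per heart to find the fibroblast share of Acta2+ cells. Measure fibroblast abundance and their postnb and fn1a/b expression separately, and calculate sample size from the between-fish variance of those measurements.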